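When two processes rely on one limited thing, feeding one can starve the other. Today's reading offered a possible example. The transporter OCT1 carries drugs both ways, and a second drug outside the cell is expected to encourage export of the first. Sometimes export slows instead, perhaps because the second builds up inside and obstructs the transporter. Its effect has to be measured with both present.

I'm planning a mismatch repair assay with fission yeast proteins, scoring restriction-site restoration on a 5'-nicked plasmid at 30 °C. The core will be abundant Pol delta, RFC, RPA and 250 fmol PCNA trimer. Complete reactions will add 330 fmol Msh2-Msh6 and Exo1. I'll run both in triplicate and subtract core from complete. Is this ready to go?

My subtraction treats one activity as constant while I introduce another taker for its partner, just when it is liable to fall. PCNA would be the transporter, Pol delta's strand displacement the export, and Msh2-Msh6 the second drug. I could subtract too much and write off real repair.

With budding yeast proteins, about 1.3 Msh2-Msh6 per PCNA trimer leaves almost no displacement product until Exo1 or Rad27 brings yield back. That works through PCNA interaction, possibly competition, even without mispair binding. My ratio is similar, but I can only suspect the same of another species.

So I'll first add two reactions, one with Msh2-Msh6 but no Exo1, and one with Exo1 alone added. If suppression carries over, the core's slower, flap-bearing fragment should fade with Msh2-Msh6 and return with extra PCNA. Either way, Msh2-Msh6 without nuclease becomes my baseline for Exo1 activity.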